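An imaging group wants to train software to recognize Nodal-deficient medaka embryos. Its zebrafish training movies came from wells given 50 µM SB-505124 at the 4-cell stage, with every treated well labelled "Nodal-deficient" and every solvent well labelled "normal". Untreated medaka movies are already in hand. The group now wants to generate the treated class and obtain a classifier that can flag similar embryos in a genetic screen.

A classifier learns whatever distinguishes its classes, and here treatment creates that difference. Medaka dosed before the blastula stage reportedly disintegrate, so the zebrafish schedule would teach it that debris means Nodal loss. Useful examples must survive, yet be inhibited before gastrulation, when Nodal has already acted.

It follows that treatment should start in blastulae, at stages 10–11. Add 7.5 µM and leave it in. Train on intact embryos showing somite loss, severe neural defects and often cyclopia, labelling disintegration separately. Because evidence is limited, inspect a pilot plate first.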